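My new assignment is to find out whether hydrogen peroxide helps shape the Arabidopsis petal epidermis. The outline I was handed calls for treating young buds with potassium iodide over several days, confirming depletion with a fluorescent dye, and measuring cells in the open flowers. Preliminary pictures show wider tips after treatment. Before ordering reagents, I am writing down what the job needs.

The outline treats iodide as though it changes only peroxide. That is tempting, since superoxide lies upstream, but peroxide seems to hold superoxide in check. After repeated doses, I should expect mature petals to show more superoxide signal. With a single dye I would never see it, and I might wrongly pin everything on peroxide loss. So I am ordering two: dihydroethidium (DHE) for superoxide and CM-H2DCFDA for peroxide.

I need three groups, dosed on five consecutive days from stage 7: mock, 1 mM iodide and 5 mM n-propyl gallate. The last removes superoxide and should show me that DHE can fall.

I will wait for the normal peak of both signals at stage 14, then share sibling petals between the dyes, made up in 50 mM phosphate buffer at pH 7.4. One set gets 30 minutes in 40 µM DHE, read at 520–600 nm with 514 nm excitation. The other gets 30 minutes in 10 µM CM-H2DCFDA and three buffer rinses, read at 500–570 nm with 488 nm excitation.

Gain belongs on whichever sample should be brightest, meaning iodide for DHE and mock for CM-H2DCFDA. Otherwise I could clip the very increase I am looking for. After viewing the other groups, I will freeze the settings and measure midway along the adaxial blade, since the flat basal cells lack the developmental rise.

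My readout for each dye is (treated − background)/(mock − background), a relative figure because neither dye is fully specific. For iodide, I predict that DHE exceeds one and CM-H2DCFDA falls short of it. Support for the rise is only visual, and experience elsewhere is mixed, so I must establish it here.

If it appears, I will report a shifted balance and leave the cause of widening open. I could then add graded propyl gallate to the iodide until DHE returns to mock and remeasure the tips. That idea is untested, and overshooting could widen them too.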